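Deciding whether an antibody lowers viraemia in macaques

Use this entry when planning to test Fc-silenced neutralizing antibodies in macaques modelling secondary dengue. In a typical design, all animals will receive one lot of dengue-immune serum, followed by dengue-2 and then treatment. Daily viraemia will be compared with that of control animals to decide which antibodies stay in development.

A quick verdict of "inactive" would turn a result against one serum lot into a claim about all sera. In interferon-receptor-deficient mice with dengue-2, some Fc-silenced antibodies that cannot protect against one mouse serum do protect against a human serum. Macaques may or may not show such dependence, so check in culture before committing animals.

1. Assemble the planned lot, a mouse immune serum and two or three human sera. Aim for a shared immunizing serotype that differs from the challenge virus.

2. Determine the dilution at which each gives the most K562 infection.

3. Combine that dilution with virus at MOI 0.1 for 30–45 minutes at 37°C. Allow a further 30–45 minutes with the candidate, diluted twofold from 2,000 ng/mL. Infect K562 cells, wash 2 hours later and score at 48 hours.

4. Divide infection at 1,000 ng/mL by infection with serum alone. Treat a ratio below about 0.5 as encouraging. This is a rough guide from the mouse model and cannot disqualify a macaque treatment.

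5. Recheck doubtful candidates at 1,000 ng/mL, using each peak dilution and one threefold step in both directions. Run a strong antibody and a nonbinding one on the same plates.

6. Keep anything that passes where the nonbinder fails, and consider rescreening with the sera set to similar enhancing strength. Downgrade anything that always fails while the strong antibody passes. If the strong antibody also fails throughout, examine the assay first.

7. Order candidates by both suppression and neutralization. Confirm them in mice under mouse and human serum, with nonimmune-serum and nonbinding-antibody controls. Do not substitute lethal infection without serum, which hides these treatment failures.

Report macaque viraemia together with the serum lot and dose. Give the macaque places to antibodies that protect mice under both sera, and list those with conflicting results as alternates.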